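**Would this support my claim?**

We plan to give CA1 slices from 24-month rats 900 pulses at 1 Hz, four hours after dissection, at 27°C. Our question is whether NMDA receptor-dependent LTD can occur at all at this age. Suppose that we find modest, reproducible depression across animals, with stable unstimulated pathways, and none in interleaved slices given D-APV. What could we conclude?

**Best answer**

A single, fairly early measurement in aged tissue raises the possibility of catching a response before it has matured. Horse blood cells, for instance, mount their chemical defence so late that a recording designed for other species understates it.

This misleads when the conclusion depends on a response being small or absent. LTD does develop slowly after slicing, especially in old rats, so a comparison with adults at four hours would overstate any loss of capacity. You, however, are asking whether it exists, and supposing that you see it. An underestimate cannot undo that finding.

You could conclude that these aged slices express NMDA receptor-dependent LTD. Keep your schedule, and report the depression 30–40 minutes after the train alongside your two controls.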